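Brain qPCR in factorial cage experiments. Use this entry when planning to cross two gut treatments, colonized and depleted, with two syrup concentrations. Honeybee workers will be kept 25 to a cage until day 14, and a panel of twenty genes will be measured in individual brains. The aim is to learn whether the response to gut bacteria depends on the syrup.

1. Before choosing brains, classify randomly drawn bees from many cages by clustering their cuticular hydrocarbons with those of hive nurses and foragers. Age matching falls short because caged workers diverge into nurse-like and forager-like states by day 8, even in the dark.
2. Compare the mix across all four groups. State distinguishes some ten times as many brain genes as microbiota does, so imbalance could distort your panel.
3. Where states are mixed, try matching their proportions. This isn't a proven improvement, so limit the first attempt to one plate.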